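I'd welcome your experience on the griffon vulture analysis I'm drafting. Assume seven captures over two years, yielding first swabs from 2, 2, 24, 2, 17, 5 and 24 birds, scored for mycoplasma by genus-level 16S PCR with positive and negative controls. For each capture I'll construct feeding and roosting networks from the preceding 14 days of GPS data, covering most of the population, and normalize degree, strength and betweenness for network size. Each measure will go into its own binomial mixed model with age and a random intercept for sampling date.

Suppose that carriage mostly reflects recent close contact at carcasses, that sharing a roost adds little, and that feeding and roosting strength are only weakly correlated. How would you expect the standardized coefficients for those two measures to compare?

Let's start with where the information sits. We have 76 birds, and 65 come from three captures. Could the tiny captures distort the slope? Their prevalences will be noisy, but we model individual birds, and the random intercept shrinks poorly sampled dates toward the overall mean. Those 11 birds would need extreme network values and contrary results to overturn the other 65. Nothing suggests that, so we expect imprecision more than bias, and can check by refitting without them.

Now we follow the sample. Holding birds together could transfer organisms, but brief contact is unlikely to rival established carriage, and our networks precede capture. Swab inhibitors or reagent contamination could misclassify birds, though the controls guard against gross failure and neither should track feeding strength. Genus-level PCR also pools mycoplasma species, including persistent commensals. That would matter if nearly every bird were positive regardless of contact, but we have assumed that carriage mostly follows recent feeding encounters.

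Finally, because we fit separate models, roosting could borrow the feeding signal. With only weak correlation, it can borrow little. If the correlation were 0.2, for example, we would expect roughly a fifth of the feeding slope from that route.

So we expect a positive standardized coefficient for feeding strength, larger than the roosting coefficient, which should be near zero or slightly positive. With 76 binary outcomes, the intervals may well overlap, so we should test the difference directly before claiming it.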